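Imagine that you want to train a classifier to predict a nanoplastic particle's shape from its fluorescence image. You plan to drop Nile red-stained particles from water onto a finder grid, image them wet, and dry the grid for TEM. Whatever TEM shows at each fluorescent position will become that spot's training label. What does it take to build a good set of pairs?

It takes the same particle in both pictures. GFP-labeled bacterial cellulose nanocrystals dried from water move and tend to aggregate, while drying them first greatly weakens their glow. Gelatin, which appears to immobilize them, makes pairing workable. Whether your plastics follow suit needs checking, since movement would corrupt your labels. So prepare identical grids with and without 1% gelatin, warming both suspensions equally. Map about twenty spots on each, dry, and count the particles still in position and unclumped. Build your training set with gelatin if it yields more pairs with legible outlines.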